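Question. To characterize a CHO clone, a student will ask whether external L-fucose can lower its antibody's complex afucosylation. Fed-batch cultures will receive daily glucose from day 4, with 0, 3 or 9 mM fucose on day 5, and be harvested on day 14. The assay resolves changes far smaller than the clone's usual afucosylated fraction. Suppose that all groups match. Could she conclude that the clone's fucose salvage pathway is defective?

Model answer. An insensitive readout is the usual suspect in a null, but this assay has resolution to spare.

The inference assumes that a pathway has been properly challenged, although its substrate is offered once, sparingly, against a continuing flood of a similar compound. Under those conditions, working machinery may receive too little to change the product, and so look like broken machinery.

Fucose is the sparse substrate here and glucose the flood, so she risks assigning a defect to a normal clone. CHO cells can ignore boluses of this size yet respond when fucose replaces about a third of their glucose feed. Competition between the sugars is unproven, and other laboratories' findings are mixed, so she must test this in her clone.

She can conclude only that fucose was inactive under that regimen. Next she should substitute it for 8, 17, 33 and 67% of the glucose mass at each feed, monitoring residual glucose and viability, with parallel cultures given identical fucose on top of full glucose. A fall in both series would point to dose or timing, and a fall only with replacement would implicate the ratio. She should run both before proposing any defect.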